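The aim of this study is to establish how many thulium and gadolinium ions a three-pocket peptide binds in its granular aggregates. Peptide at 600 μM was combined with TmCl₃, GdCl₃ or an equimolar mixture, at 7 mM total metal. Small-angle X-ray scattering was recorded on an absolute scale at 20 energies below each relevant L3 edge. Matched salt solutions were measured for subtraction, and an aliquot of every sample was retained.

The primary outcome will be x, the metal content of the peptide phase in a model that also contains a salt phase. Aggregates may concentrate unbound chloride salts, which remain after subtraction. A single-phase sphere, with or without counterions, assigns their metal to the peptide and risks an error of about an order of magnitude.

1. At each q, intensities will be decomposed as I = I_S + 2f′I_C + (f′² + f″²)I_R, where f′ and f″ are the metal's dispersion corrections. The terms must satisfy I_R ≥ I_C²/I_S.

2. Aggregates will be represented as lognormally distributed spheres of intermixed peptide·Lnₓ, LnCl₃ and water, occupying fractions φ₁, φ₂ and 1 − φ₁ − φ₂.

3. Solute number densities will follow from nᵢ = φᵢdᵢN_A/Mᵢ, for mass density dᵢ and formula mass Mᵢ. Total metal density is then n_Ln = xn₁ + n₂. Contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, for electron counts Zᵢ and ρ_w = 0.334 e/Å³.

4. A global fit will impose I_S = Δρ²P, I_C = Δρ·n_Ln·P and I_R = n_Ln²P. The factor P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized sphere amplitude. The free parameters will be x, N, d₁, d₂, φ₁, φ₂, mean radius and distribution width.

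5. We will tabulate x rather than the salt-inclusive ratio n_Ln/n₁, analyzing the mixture at both edges.

6. Since a common form factor prevents unique allocation of metal, chi-squared will be profiled over x with all other parameters reoptimized. Sensitivity to physically plausible density and fraction limits will be reported.

7. Solutions implying more bound metal than was added will be rejected. Ratios slightly above three will be allowed, because carboxylates outside the pockets may contribute.

Support for this model is narrow, its salt phase has not been observed directly, and scattering emphasizes larger aggregates. Retained aliquots will therefore be pelleted, washed and redispersed for metal analysis by ICP-OES and peptide analysis by ultraviolet absorbance. That ratio will take precedence wherever x is poorly constrained.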